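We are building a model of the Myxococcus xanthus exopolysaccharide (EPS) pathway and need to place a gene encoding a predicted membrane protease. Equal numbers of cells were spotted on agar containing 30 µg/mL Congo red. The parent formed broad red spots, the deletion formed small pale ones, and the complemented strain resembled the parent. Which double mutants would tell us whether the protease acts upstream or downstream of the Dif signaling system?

Ordering genes requires a real EPS phenotype, so consider what produces the color. Roughly,

color ∝ cells spotted × fraction surviving × growth per survivor × EPS per cell.

Equal inocula fix only the first factor. Congo red at 20–30 µg/mL can lower the second and third in envelope mutants. Complementation restores dye resistance too, so rescue cannot identify which factor changed.

To isolate survival, plate tenfold dilutions in triplicate with and without dye, and count colony-forming units (CFU). Starting density cancels in the ratio:

Plating efficiency E = (CFU/mL with dye) / (CFU/mL without dye).

Fold sensitivity is then E(parent) / E(mutant).

To isolate EPS, the growth factors must match between strains. Spot them on separate 0.5% agar plates containing 50 µg/mL calcofluor white or 20 µg/mL trypan blue. Confirm comparable growth and weak staining of a known EPS-deficient control.

If both stains are weaker in the deletion, proceed to double mutants and score them with those stains. Normal staining with sensitivity well above one means dye sensitivity without a detectable EPS defect. These qualitative stains can miss modest changes, but you would have no grounds yet for placing the protease in the pathway.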